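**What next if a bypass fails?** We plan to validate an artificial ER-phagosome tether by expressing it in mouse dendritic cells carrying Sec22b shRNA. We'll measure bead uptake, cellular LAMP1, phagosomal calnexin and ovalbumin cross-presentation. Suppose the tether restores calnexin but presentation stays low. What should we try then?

**Best answer.** You're repairing one consequence of a change that may have several, and any unrepaired damage can mask success. Similarly, mutating a bacterial small RNA can break two contacts with its target, so mending one fails to restore regulation. You might discard a working tether because the hairpin also removed something else.

Sec22b knockdown can nearly wipe out IRAP/syntaxin 6 storage endosomes while ER and lysosome stains look fine. IRAP loss alone speeds phagosome maturation and impairs cross-presentation, though it isn't proven to explain the knockdown phenotype.

Before redesigning, plot both markers against residual Sec22b per cell, with and without the tether. If they remain depleted, presentation can't fairly judge your construct. Add hairpin-resistant Sec22b as a control, which should restore both endosomes and presentation if the knockdown is on target.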